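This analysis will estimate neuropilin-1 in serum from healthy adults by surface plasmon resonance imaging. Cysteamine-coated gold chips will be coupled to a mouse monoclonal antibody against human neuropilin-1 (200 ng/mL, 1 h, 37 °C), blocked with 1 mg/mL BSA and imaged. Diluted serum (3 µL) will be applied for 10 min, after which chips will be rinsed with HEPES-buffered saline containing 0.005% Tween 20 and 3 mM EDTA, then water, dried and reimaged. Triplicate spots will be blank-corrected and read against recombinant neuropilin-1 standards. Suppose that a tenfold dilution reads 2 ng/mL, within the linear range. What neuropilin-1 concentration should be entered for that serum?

The neuropilin-1 reaching your chip is the soluble pool, since the membrane-bound protein stays with the cells. Ten minutes will capture only part of it, and the rinses may remove some more, particularly if EDTA loosens a calcium-dependent epitope. However, standards handled identically suffer those losses too, and severe stripping would spoil the calibration itself, so no recovery factor is needed.

Soluble splice forms lack the membrane-proximal region, so an antibody directed there would leave them in the rinse. An epitope in the shared N-terminal domains avoids this, which the antibody's specification should settle.

The final image also counts anything else left on the spot. Your drop contains about 6 pg of apparent neuropilin-1 among roughly 20 µg of serum protein, so even slight adsorption could contribute. BSA and Tween limit it, water removes salts before drying, and the blank subtracts the remainder, provided it is a comparable surface exposed to the same diluted serum.

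Enter 20 ng/mL, which is 2 ng/mL multiplied by the tenfold dilution, and describe it as immunoreactive soluble neuropilin-1 relative to your recombinant standard. The 3 µL volume needs no further correction.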